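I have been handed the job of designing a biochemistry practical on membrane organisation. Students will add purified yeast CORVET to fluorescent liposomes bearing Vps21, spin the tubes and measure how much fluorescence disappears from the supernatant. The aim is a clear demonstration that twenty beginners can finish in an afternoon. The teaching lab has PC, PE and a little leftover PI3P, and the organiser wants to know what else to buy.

A clear demonstration depends on buying the right lipids. Yeast CORVET needs around 10 mol% PI3P to tether efficiently, so stretching our leftovers to the customary 1–2 mol% could leave the class with nothing to see. Adding plenty to plain PC/PE would also fail. I will order the complete vacuole mimic: dilinoleoyl PC, PE, PS and PA, with soy PI, ergosterol, diacylglycerol and fluorescent PE. Lowering PC to 37.6 mol% makes room for 10 mol% long-chain PI3P. The evidence for that level is slim, so I will rehearse under classroom conditions with buffer-only and Rab-free tubes.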